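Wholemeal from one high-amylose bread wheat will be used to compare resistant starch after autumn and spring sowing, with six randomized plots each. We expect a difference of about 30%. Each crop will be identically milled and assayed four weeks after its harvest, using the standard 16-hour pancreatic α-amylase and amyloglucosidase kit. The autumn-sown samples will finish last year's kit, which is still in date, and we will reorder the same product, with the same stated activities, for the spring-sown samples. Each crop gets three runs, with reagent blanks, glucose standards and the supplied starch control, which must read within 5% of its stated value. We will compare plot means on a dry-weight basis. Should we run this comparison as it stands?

The expected effect is about 30%, so a resistant starch content of, say, 6 g per 100 g would shift by roughly 2 g. If plots vary by 10%, six per treatment give a standard error of about 6% on the difference, which is adequate. Identical milling, equal storage time and dry-weight reporting cover the main handling differences.

The kit, however, changes exactly when the sowing treatment does. Any lot effect enters all six plot means together, and three runs cannot average it away. The question is whether it could be large and still pass the controls.

Blanks and glucose standards check the final colour reaction, which runs to completion and tolerates modest changes in enzyme activity. The 16-hour digestion is different, because resistant starch is whatever remains when it is stopped. High-amylose wheat contains slowly digested starch that may still be disappearing at that point, so the enzyme cannot be assumed to be in effective excess. With 60 g of starch per 100 g, a change from 90% to 87% digestion raises the residue from 6 to 7.8 g, which is the entire expected effect. Under simple first-order kinetics, that requires a rate only about 11% lower. The real dependence on enzyme activity may be weaker, but matching labels and a valid expiry date do not establish that old and fresh pancreatic preparations agree so closely.

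The supplied starch control would expose this only if it responded like the wholemeal. A different material whose digestion has nearly levelled off could read within 5% with both kits while the wheat shifts much further. A lot effect is therefore an unmeasured risk that could mimic or conceal the sowing effect.

The comparison should not run as it stands. Order enough of one new lot before the first assays and use it for both crops, storing it as directed and preparing the digestion enzyme fresh for each run. The harvests should be only weeks apart, so the four-week schedule can stay.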